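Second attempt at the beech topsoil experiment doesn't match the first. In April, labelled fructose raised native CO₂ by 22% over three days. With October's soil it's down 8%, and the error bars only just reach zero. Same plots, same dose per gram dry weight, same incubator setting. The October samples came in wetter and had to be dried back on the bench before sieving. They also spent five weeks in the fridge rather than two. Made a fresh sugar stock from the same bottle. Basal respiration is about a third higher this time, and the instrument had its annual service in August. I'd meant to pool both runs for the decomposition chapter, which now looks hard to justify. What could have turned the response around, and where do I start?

My best bet is that the soils really differed, through season and handling. October may be closer to no priming than to a reversal, but I wouldn't pool the runs.

1. Drying, sieving and longer storage may have released easily used carbon, which fits the higher basal respiration. Preincubate for 10 to 14 days at matched moisture, until respiration steadies.
2. Autumn soil may contain more fresh carbon and a different microbial biomass, changing the effective dose. Measure biomass, extractable carbon and mineral nitrogen, and scale the dose to biomass.
3. The new stock's enrichment or the instrument calibration may have shifted. Measure both stocks if available, and compare standards from before and after August.

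Start with the third, since it only takes an afternoon to compare the standards and calculate what enrichment error would erase the difference. Then see whether October's control respiration was still falling, which would suggest a handling flush.

If the measurements hold, collect fresh soil and compare prompt processing with October's drying and storage routine, using one stock. A reversal implicates handling, while agreement leaves season as the likelier cause.

Without time for that, present the runs separately, with absolute as well as percentage priming, and state that season and handling are confounded.

In the chapter, don't equate October's lower native CO₂ with slower decomposition, since microbes may respire the sugar while still breaking down organic matter for nitrogen. To check this in any repeat, measure gross nitrogen mineralisation by ¹⁵N pool dilution in parallel jars over the first day.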